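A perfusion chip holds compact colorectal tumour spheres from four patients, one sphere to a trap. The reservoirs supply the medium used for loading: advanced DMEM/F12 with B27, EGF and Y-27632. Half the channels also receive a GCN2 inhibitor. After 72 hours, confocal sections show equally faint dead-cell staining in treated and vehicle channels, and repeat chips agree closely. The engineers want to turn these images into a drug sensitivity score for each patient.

The reservoirs deliver Y-27632 throughout treatment. This ROCK inhibitor is supplied to keep cells alive, and it can erase the death being scored.

Consider how the signal arises. Outer cells consume nutrients diffusing inward, so a compact sphere's core can depend on GCN2 even in rich medium. Inhibition can kill that core within three days, letting dye enter. The camera records dye plus background, so the corrected signal is:

F = integrated density − (object area × mean background)

Subtracting spontaneous death gives the drug effect:

D = F(drug) − F(matched vehicle)

D approaches zero if the tumour is resistant, but also if the supplement protects it. Repeat chips share that ambiguity. Resolving it requires measuring D in both media.

1. Allow about three days for compaction, then flush Y-27632 from half the channels.
2. Run vehicle and drug in each medium for every patient. Check that withdrawal is tolerated and leaves size and compaction comparable.
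3. Establish TP53 status and include a responsive wild-type control, since killing appears to require functional TP53.
4. Stain live and dead cells at 72 hours, and calculate D separately for core and rim. A positive D only without Y-27632 indicates masking.
5. Confirm core apoptosis with cleaved caspase-3.
6. If D stays near zero, verify that the drug blocks starvation-induced ATF4. Glutamine restriction is only exploratory, because labs disagree on whether inhibition then kills or protects.
7. Measure growth separately, checking any effect by knockdown, because GCN2 can support proliferation independently of ATF4.

Evidence for masking is thin, results vary between labs, and the necessary washout time is unknown, so let the paired channels establish whether it happens on your chip. Until then, report that no killing was detected with Y-27632 present and that sensitivity is undetermined.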